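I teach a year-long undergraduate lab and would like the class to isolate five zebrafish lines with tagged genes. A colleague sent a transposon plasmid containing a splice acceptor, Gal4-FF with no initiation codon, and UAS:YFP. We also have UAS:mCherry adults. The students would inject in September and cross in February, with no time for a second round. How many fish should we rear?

Each glowing line begins with an insertion that joins Gal4 in frame to a fish protein, so the host gene sets the activator supply. For attenuated FF, that supply is probably too small, and your class could reach February with no lines however carefully it works. Rearing extra fish is no dependable fix.

Obtain the equivalent Gal4-VP16 plasmid before term. Although toxic in excess, VP16 has caused no evident problems as a trap fusion.

Since this advice draws on a single vector backbone, make checking it the first practical. Have students inject 25 pg of either plasmid, adding 25 pg of transposase mRNA for half of each group. Three days later, everyone uses the same imaging settings. Plasmid alone should give no signal. Transposase should produce some fluorescence in nearly all embryos and bright or extensive expression in 20–30%. A dimmer FF group rules that plasmid out.

Rear the best 20–30% of VP16 embryos. At roughly seven founders per line, screen at least 35, with spares. Cross them to UAS:mCherry and count only two-color patterns as gene traps.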